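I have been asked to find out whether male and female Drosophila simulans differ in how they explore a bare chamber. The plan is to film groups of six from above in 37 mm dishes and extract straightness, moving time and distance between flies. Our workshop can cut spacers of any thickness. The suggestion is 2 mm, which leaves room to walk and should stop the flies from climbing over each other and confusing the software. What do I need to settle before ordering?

The 2 mm spacer stands out, because room to walk does not guarantee unchanged walking. In young, mated w1118 D. melanogaster, in single-sex groups of six in 37 mm arenas, paths are less straight and central moving time is greater at 2 mm than at 3 mm. Measured against normal variation, female locomotion shifts about one and a half times as much as male locomotion. Identical dishes can therefore alter a sex gap. That hasn't been established for simulans, but I have no grounds to think it exempt. Body size is only a candidate explanation, so I can't count on choosing equally sized flies.

My first step is to order spacers that give 3 mm of internal height for both sexes.

Next I need to cope with the software swapping identities. Each dish will hold one sex, genotype and treatment. I'll average each metric over its six flies and count the video once. A swap then exchanges flies that belong to the same average, so it matters little. I lose individual results, which nobody has requested. Distance between flies deserves a spot-check against the footage, as does anything depending on who meets whom.

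I'll also draw a boundary 3 mm inside the wall and report edge and centre separately. Pooling them can conceal changes in males' central moving time and spacing.

If the rig turns out to need a lower lid, I'll film each sex at both heights in three independent runs, matching other conditions and calibrating each scale. I'll hand-correct a few videos per height to check for tracking errors, then compare straightness, central moving time and spacing in raw units. A change in behaviour or the sex gap sends me back to 3 mm, without telling me why it happened. Wide confidence intervals mean more videos. Intervals that exclude important changes let me keep the lower lid, though both heights might distort behaviour.

Today's order is for 3 mm.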